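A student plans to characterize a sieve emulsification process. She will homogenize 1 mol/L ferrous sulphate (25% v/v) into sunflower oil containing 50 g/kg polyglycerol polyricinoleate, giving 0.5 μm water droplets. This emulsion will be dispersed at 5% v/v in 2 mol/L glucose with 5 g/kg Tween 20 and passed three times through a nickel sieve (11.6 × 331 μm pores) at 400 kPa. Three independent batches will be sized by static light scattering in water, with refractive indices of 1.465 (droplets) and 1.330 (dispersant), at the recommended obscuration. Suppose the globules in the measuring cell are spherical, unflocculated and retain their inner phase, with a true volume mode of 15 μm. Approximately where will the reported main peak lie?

If all three batches agreed on a wrong size, I would suspect the optical model, since they all share it. The software assumes uniform oil spheres, whereas these globules contain many 0.5 μm water droplets. Could that move the main peak? At 15 μm, size is read mainly from the forward diffraction lobe, whose angle depends on the outer diameter. The inner phase lowers the average refractive index only to roughly 1.44, leaving ample contrast with water. Internal droplets do add wide-angle scattering, which the software may interpret as a minor population around a micrometre or below. That would distort the fine tail and the Sauter mean much more than the volume mode.

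My other thought is osmotic swelling, because dilution in water removes the glucose that balances the ferrous sulphate. That could make the globules differ from those in the original batch, but the 15 μm is already their true size in the cell, so it adds no error to this reading.

I therefore expect the reported main peak at about 15 μm, roughly within a size class or two. Any small submicron peak should not be taken alone as evidence of real fine oil droplets.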